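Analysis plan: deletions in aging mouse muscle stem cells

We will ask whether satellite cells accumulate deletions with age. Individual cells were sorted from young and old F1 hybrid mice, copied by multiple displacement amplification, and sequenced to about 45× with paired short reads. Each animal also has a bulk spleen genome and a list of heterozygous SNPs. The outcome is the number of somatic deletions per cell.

Reads from a real deletion sometimes look like reference because the aligner misplaces or wrongly clips them. Linkage to a nearby SNP distinguishes deletions from amplification chimeras, which leave intact copies of their haplotype, but demanding perfect linkage would lose about 30% of true events. We will therefore tolerate one discordant read and control false calls cell by cell.

1. We will build a consensus of the clipped sequence at each breakpoint. Supporting reads must match it above 70% identity and be either clipped within 3 bp or unclipped but mismatching the reference. Flanking pairs with inserts over three standard deviations above the mean also count.

2. Candidates need two supporting reads linked to a heterozygous SNP. At every linked SNP, the better-supported haplotype may have **at most one non-supporting read**, and the other must have **no supporting reads**.

3. We will reject candidates with over 40% inverted supporting pairs, or internal heterozygous SNPs averaging over 10% minor allele fraction.

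4. Candidates present in spleen, or lacking informative coverage there, will be removed.

5. For each cell, T(c) will be the number of candidates with c supporting reads divided by the number of positions with c phaseable reads. Assuming errors decay with support while true deletions are independent of depth, we will fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. Calls must reach the smallest threshold at which ΣE/ΣT, summed from there upward, is below 0.1. Cells with failed fits or no decay will be excluded.

6. Burden will be k1 scaled to the genome, since raw counts cover only phaseable sequence.

To check the tolerance in these mice, we will compare recovery of known, phaseable germline heterozygous deletions with zero and one violation allowed. Where available, unamplified DNA from related clones will test precision. Kilobase calls have little validation and will remain provisional while we examine internal depth, heterozygosity and junction homology.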